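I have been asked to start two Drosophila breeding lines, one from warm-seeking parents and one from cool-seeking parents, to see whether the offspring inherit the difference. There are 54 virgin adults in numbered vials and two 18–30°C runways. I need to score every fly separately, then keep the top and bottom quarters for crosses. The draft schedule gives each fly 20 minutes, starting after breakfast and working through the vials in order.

That schedule runs for about ten hours, and flies prefer more warmth as their day advances. I would partly be selecting parents by vial number. A lone fly settles in about three minutes, so one reading where it sits then should match a much longer trial, without tracking. Allowing another minute for handling, 27 flies per runway take 108 minutes, which fits one mid-afternoon window. The evidence for this timing is limited, so I'll first compare spare flies at 3, 10 and 20 minutes, then rank the candidates on three-minute readings.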